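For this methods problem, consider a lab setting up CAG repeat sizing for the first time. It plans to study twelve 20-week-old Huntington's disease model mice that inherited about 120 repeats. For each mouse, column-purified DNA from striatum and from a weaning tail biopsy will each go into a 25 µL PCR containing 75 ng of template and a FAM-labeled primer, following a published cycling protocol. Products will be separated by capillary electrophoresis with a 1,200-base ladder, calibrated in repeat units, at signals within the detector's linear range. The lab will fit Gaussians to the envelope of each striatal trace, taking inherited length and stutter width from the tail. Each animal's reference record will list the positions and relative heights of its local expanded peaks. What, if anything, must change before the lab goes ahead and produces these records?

Is there enough template? At about 6 pg per diploid genome, 75,000 pg ÷ 6 gives 12,500 mutant alleles, assuming one per cell. That should define the main peak and overall expansion well.

Does it also secure each local peak? A length carried by 1% of cells starts with 125 molecules, giving sampling noise of 1/√125, or about 9%. But the trace reflects only molecules copied fully in the early cycles, and long, GC-rich repeats can start inefficiently. If, for illustration, only a tenth contributed, the noise would be 1/√12.5, or about 28%. Neither DNA mass nor a published protocol tells me that fraction in this lab's hands.

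Would I recognize such noise? Not reliably. Stutter spreads each founding molecule's products over neighboring lengths, so a chance excess could become a smooth bump that fits a Gaussian convincingly. The tail cannot expose this, because its molecules are concentrated at nearly one length.

Is the tail otherwise a fair reference? Yes, since it has undergone little expansion at weaning, although longer alleles will stutter somewhat more.

Could electrophoresis mislead me? The inherited tract is 120 × 3 = 360 bases plus flanks, leaving ample ladder range. Repeat calibration handles anomalous mobility, and linear signals exclude saturation. PCR's preference for shorter alleles remains, but that is tolerable if heights mean relative signal rather than cell fractions.

What would I change, then? I would run three independent PCRs from each striatal extract, fit them separately, and record only peaks that recur, with the spread of their positions and heights. Reinjecting one product would merely repeat its sampling accidents. I am confident that inherited lengths and broad envelopes will reproduce, but unsure that the smaller local peaks will, and those should not become reference records on the strength of one reaction.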